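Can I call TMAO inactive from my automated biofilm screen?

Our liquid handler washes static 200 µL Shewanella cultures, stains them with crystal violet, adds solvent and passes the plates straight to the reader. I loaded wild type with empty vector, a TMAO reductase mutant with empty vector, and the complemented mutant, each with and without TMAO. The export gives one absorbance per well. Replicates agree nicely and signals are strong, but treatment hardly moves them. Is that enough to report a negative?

Numbers like these arise when the robot dissolves two deposits into one solution: a collar of cells at the meniscus and a layer on the floor, where oxygen is scarce. An anaerobic acceptor may stimulate mostly the floor. Meanwhile, an empty vector can build up the collar until an otherwise twofold response is lost in the total. Nobody knows how general that effect is, so test your strains before reporting a negative.

The essential changes are to add plasmid-free wild type and mutant, with and without TMAO, and to stop the program before solvent addition. The extra strains test the gene free of vector and antibiotic effects. The pause lets you dry the wells, photograph them sideways and from underneath, and grade each deposit. Detachable flat-bottom strips help.

If collars are dominant or uneven across strains, choose your primary outcome, probably the floor, and continue as follows.

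1. Dispense 50 µL of 30% acetic acid centrally onto the floor, keeping the tip off the walls. Leave it lidded for 15 minutes with the shaker off.
2. Move the entire extract into a reading plate containing 50 µL of solvent per well.
3. Give the original wells 250 µL of solvent for 15 minutes, then move 100 µL into empty reading wells.
4. Measure both at 590 nm, with blanks that went through the same program.
5. Compute floor stain as (A − blank) × 2 × 50 and collar stain as (A − blank) × 250.
6. Compare TMAO responses between strains for each region and their sum.

This extraction has not been validated, so pilot it. The first pass should strip the floor without disturbing the collar, and the sum should match parallel wells extracted in one go. Failing that, measure the floor by imaging. Verify complementation separately through trimethylamine production.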